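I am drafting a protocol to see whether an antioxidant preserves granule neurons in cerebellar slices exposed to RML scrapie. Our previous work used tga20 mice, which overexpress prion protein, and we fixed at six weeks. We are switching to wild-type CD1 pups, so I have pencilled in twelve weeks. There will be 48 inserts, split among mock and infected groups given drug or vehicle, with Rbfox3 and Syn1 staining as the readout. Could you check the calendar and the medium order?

Plan for 24 weeks. At twelve, there will probably be no measurable damage to prevent. Wild-type slices can keep roughly the pace of living mice, with prion load plateauing near week 11 and neuronal loss appearing around week 20.

1. Harvest on days 28, 56, 84, 112, 140 and 168. Reserve most inserts for the last two dates, and declare day 168 the primary comparison.
2. Allow 72 mL of medium per full-length insert, for three 1 mL changes weekly. Ordering for all 48 takes 3,456 mL before overage. Start a backup batch, since poor cultures can die midway.
3. Follow seeding activity in infected vehicle slices by RT-QuIC. Provisionally expect degeneration nine to ten weeks after it levels off.
4. Measure Rbfox3 and Syn1 stained area in confocal projections of the granule layer, averaging three fields per slice.
5. Judge the antioxidant only if infected vehicle slices have lost signal against age-matched mocks. Otherwise, report the experiment as inconclusive.

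These dates are thinly supported, but shorten them only if your own pilot shows earlier loss.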